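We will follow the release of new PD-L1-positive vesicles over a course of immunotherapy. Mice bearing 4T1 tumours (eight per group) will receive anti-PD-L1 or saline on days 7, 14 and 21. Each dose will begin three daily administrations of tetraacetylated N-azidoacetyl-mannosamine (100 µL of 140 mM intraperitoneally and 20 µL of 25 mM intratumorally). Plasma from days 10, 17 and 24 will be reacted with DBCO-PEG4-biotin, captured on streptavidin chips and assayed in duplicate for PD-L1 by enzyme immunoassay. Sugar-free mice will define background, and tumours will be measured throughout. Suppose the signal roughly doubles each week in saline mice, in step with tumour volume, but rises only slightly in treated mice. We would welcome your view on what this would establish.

Let's start with whether each week's reading is fresh. Five days separate the last sugar dose from the next course, and about eight separate it from the next sample. Free sugar and circulating vesicles generally clear within hours. Cellular glycans last longer, but turnover and division dilute them, and vesicles they later enter are still newly released. Even complete retention with constant production would give 1, 2, 3 rather than 1, 2, 4. Realistic carryover should be much smaller.

Next we have the injections and capture chemistry. Sugar at 140 mM probably needs a solvent such as DMSO, which, along with needling, can injure tissue and release vesicles. Excess DBCO-biotin can also compete for streptavidin. These steps are shared by both groups, so they should mainly affect absolute signal, and a weekly doubling argues against a saturated chip. Systemic sugar does label host cells, however, so we cannot assign every vesicle to the tumour.

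Finally, the therapeutic antibody could occupy PD-L1. This could matter if we use a competing, directly labelled detector. It should matter little with a non-competing clone or a secondary that also recognises the drug. Spiking drug into saline-group plasma would settle this for our format.

With that detection condition met, we would conclude that newly labelled circulating PD-L1 vesicle signal tracks tumour growth and that treatment blunts its rise. If treated tumours also grow slowly, it is a plausible response marker. It would not establish reduced secretion per tumour cell, since lower burden or faster clearance could give the same curve.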